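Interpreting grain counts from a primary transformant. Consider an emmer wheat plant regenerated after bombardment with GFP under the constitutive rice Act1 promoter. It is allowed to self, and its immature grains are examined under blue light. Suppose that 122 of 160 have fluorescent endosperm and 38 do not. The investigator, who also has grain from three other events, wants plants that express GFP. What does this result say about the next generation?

The count fits 3:1 and is consistent with one locus expressing in endosperm. It does not establish a single insertion, which is a question for a Southern blot. Nor does it establish that three quarters of the seedlings will fluoresce.

Embryo and endosperm normally inherit the same inserts, so the bright grains are carriers. In material of this kind most also express in both tissues, but some give dark seedlings, and in an occasional event all do. The opposite mismatch is less common, so endosperm counts can overpredict the number of expressing plants. The cause is unknown. The transgene may be silent in one tissue, or a faint signal may simply be easier to see in bulky endosperm.

The prediction must therefore be tested for each event. Germinate about 30 bright grains, several dark ones and wild-type controls, and examine the seedlings about a week later. If every bright grain gives a fluorescent seedling, endosperm sorting with spot checks is adequate. A few failures call for selection on seedlings, and a majority calls for another event. This investigator should keep all four events and choose among them on their seedling scores.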